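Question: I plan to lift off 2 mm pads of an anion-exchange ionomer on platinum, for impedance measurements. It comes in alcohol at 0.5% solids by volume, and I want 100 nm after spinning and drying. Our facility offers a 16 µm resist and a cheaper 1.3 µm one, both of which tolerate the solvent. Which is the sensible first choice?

Best answer: Only one part in two hundred of what you deposit will stay behind. Whenever a coating loses that much volume, whether it divides at a wall probably depends on when the wall breaks the surface. Early on, the liquid can still withdraw into separate pools. Later, it may already have become a membrane.

Dividing 100 nm by 0.005 gives a wet depth of 20 µm. The taller resist would emerge almost at once, and the shorter only after more than nine tenths had evaporated. You might then lose pads along with the waste and blame their adhesion.

I would begin with 16 µm. For spun Nafion, one laboratory's experience favours 15–20 µm, around a hundred times the dry film, over a tenfold allowance. Whether your polymer needs that is only a suspicion, so coat a test piece with each resist, including your smallest pads. Confirm that both strip, measure the thickness in the openings, and count missing or bridged pads. If depth matters, the tall mask should leave more intact. Should it also bridge, reduce the amount of ionomer before reducing the wall height.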